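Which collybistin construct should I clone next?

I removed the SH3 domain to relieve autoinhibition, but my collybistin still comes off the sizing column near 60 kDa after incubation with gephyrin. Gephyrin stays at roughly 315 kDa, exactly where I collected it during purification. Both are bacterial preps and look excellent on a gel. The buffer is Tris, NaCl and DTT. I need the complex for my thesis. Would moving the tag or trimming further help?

Before recloning, change the gephyrin you use. You collected trimers, and removing SH3 is insufficient to keep collybistin with them during gel filtration.

Repeat the purification and keep the earlier material around 1.2 MDa. Those higher oligomers should form a void complex, apparently over 5 MDa, in your current buffer. To use your existing trimers, add Folch fraction I brain lipids dissolved in 1% dodecyl maltoside, with lipid and both proteins at about 17 µM each. Higher oligomers plus lipid work best. Include single-protein runs with lipid, which shifts collybistin by itself.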